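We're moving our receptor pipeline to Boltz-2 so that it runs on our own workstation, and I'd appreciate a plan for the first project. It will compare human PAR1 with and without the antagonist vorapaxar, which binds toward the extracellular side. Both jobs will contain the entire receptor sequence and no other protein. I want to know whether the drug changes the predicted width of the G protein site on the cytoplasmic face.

Build in a look at the receptor's disordered C-terminal tail, because neither job supplies a partner for the cytoplasmic site. AlphaFold 3 frequently draws that tail into the site when modeling human PAR1 by itself. Whether Boltz-2 shares the habit is an open question, but if so, a difference in tail placement could pass for a drug effect on an empty cavity.

Produce around 25 models per condition and count insertions. With none, continue at full length and recount in your production set of 100 per condition.

With some, try an input that stops at residue 390, keeping the seeds unchanged. Stripping the tail from the output cannot reveal its influence, as the helices stay put. Make sure the short helix 8 remains intact and that a cut a few residues away behaves similarly.

For both lengths, collect alpha-carbon distances 200 to 314 and 290 to 375, numbered on the complete protein. Compare the histograms, especially their narrow ends. If they still coincide at production size, use either length. If either condition shifts, document it and use the shortened receptor for both.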